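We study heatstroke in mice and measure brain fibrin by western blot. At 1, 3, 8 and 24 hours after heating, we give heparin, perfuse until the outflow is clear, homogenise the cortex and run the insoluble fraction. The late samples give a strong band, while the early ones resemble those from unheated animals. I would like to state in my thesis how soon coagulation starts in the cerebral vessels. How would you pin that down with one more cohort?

Most people would add time points and load more protein. That would sharpen the date at which fibrin becomes firmly deposited, but it cannot restore anything removed before homogenisation. Newly formed coagula may circulate or cling only briefly, so your heparin and flush probably discard them. Early samples could then match controls even while clotting is active.

Spend the cohort on watching vessels with the blood still in them.

1. Allocate heated and unheated mice to the early times, and give none of them heparin.
2. At 48 and 24 hours before the session, inject green fluorescent fibrinogen into a vein, using 100 µL of a 1.5 mg/mL solution each time. Use intraperitoneal 2% Evans blue, 4 mL/kg, to show plasma.
3. Anaesthetise each mouse and prepare a thinned-skull window. Drill in short bursts and irrigate, because local heat damage could itself cause clots.
4. Acquire two-photon stacks in four to six fields, along with movies lasting 15–45 minutes.
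5. Soluble fibrinogen will glow faintly and aggregates brightly. Keep separate counts of aggregates in motion, stationary plugs and dark, non-flowing stretches that might conceal unlabelled clot.
6. Perfuse afterwards, then stain one hemisphere and blot the other. Coagula in the movies with no matching signal in the tissue indicate a stage that your endpoint assays miss.
7. Test each assay against its own unheated controls, with the mouse as the unit. Should the one-hour group already be positive, you need an earlier time.

In the thesis, distinguish the first detectable coagula from the first fibrin that survives perfusion. Say that the movies cover only the outer cortex. The case for washout rests on sparse observations in another disease, and rapid clot breakdown could also produce a gap. You can probe it by piloting sections from unperfused, immersion-fixed brains with matched controls, looking for early fibrin-specific aggregates that flushed brains lack.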